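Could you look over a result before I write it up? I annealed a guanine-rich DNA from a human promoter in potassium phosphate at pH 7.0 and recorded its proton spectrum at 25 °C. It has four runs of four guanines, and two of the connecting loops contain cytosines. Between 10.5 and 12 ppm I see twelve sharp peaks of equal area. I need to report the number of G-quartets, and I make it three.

Those loop cytosines could pair and stack on a fourth quartet. Near neutrality, exchange between protonated and neutral pairs can erase all four of its imino signals, and cooling may not freeze that motion. Titrate your folded sample from pH 4.5 to 9.4, including 5.0 and 5.8, without reannealing. Check that the aromatic signals show unchanged conformer ratios. Where imino intensity is fullest, divide one conformer's Hoogsteen imino area by four times its one-proton area. Not every fold hides a quartet, and an acidic count holds at pH 7 only if the fold persists.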